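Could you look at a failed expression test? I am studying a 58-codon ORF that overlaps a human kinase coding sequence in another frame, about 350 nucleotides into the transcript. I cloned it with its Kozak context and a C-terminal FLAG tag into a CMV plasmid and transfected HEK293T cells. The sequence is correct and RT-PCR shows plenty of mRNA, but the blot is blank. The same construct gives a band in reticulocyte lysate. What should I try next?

Restore the entire native leader, both intact and with its upstream AUGs mutated, and compare protein and mRNA against your current plasmid in cells. Ribosomes can scan past a start given only its Kozak context, and native upstream sequence can help enough to outweigh the AUGs it adds. Try the AUG-free version for yield. Use DNA transfection, because the benefit can shrink with transfected mRNA and reverse in lysate, so your lysate band does not validate the design. Evidence for this effect is narrow, so let the comparison decide.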